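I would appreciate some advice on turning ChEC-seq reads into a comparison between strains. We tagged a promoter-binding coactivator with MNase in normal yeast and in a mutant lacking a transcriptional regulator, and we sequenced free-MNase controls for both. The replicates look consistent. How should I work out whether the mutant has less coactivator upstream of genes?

Most people would divide by the matched control, but the mutation may change free MNase's own abundance and cleavage, creating false differences that outlast depth scaling. Compare protein levels and scaled control profiles first. If either differs, divide each gene's upstream signal (500 bp) by the signal around its transcription end site (500 bp) from the same library. Those ends share the enzyme dose and serve as background, provided they stay open and unbound. Compare the log2 ratios between strains across gene sets. Treat free MNase purely as a separately scored negative control, whose ratios should remain low and similar.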